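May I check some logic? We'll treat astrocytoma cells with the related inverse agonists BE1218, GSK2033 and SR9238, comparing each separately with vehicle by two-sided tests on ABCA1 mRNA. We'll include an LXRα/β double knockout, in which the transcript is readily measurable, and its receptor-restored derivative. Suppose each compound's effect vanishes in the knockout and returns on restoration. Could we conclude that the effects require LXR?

A knockout clone can have unrelated defects, but restoring the receptor answers that objection. Your list also resembles a class assembled by label, and such classes can conceal opposite activities, probably reflecting different coregulator preferences. Indeed, BE1218 seems to activate the ABCA1 reporter partially in these cells, while the other two suppress it. That misleads anyone who pools them or assumes a decrease.

You do neither. Each compound has its own comparison, and a change in either direction counts. BE1218 may well raise the transcript, but a rise that disappears and returns with the receptor demonstrates dependence just as a fall does.

So yes, that result would show that each effect requires LXR. Run the experiment as designed, and report each ligand's response in the three lines.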